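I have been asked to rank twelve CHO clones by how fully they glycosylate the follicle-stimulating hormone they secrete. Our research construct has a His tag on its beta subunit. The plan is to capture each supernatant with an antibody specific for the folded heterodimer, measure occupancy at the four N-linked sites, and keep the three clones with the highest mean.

A quick ranking would credit the clones with any difference introduced by purification. BG505 Env trimer reads more than 20% fuller at a few sites, even distant ones, after PGT145 capture than after tag capture and size exclusion. That antibody may enrich well-glycosylated trimers, or underglycosylated monomers and dimers may contaminate the tag preparation. Extending this to FSH is conjecture, but a gap that size would be enough to shuffle my shortlist.

I'll split each clone's harvest between the antibody and Ni-NTA followed by size exclusion, collecting the heterodimer and checking for free beta subunit. With replicate measurements, I'll compare all four sites individually before taking any mean. If the routes match within error, either ranking will do. If a gap survives a second harvest, I'll present two labeled rankings without assuming the tag version is right.

Were we choosing a source of antibody-purified hormone, the antibody ranking would decide. As the question is secretion, I'll advance the clones that lead both lists and keep any disputed ones in culture.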